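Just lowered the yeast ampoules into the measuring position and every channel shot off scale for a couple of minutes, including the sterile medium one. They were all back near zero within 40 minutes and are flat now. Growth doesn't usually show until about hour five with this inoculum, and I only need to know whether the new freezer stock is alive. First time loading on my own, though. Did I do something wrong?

No, that is normal. The ampoules arrive at a slightly different temperature from the calorimeter, and lowering them adds a little frictional heat. The instrument measures microwatts, so this easily sends it off scale for a few minutes without harming anything. Your sterile medium did the same and everything has settled, which is just what a loading disturbance looks like.

Flat traces are also expected for now, because there are too few cells to give measurable heat. Leave the run going, note the loading time, and ignore the first hour.

If the stock is alive, the yeast channels will climb in a steepening curve while the sterile one stays flat. That is all you need to see. A freezer stock can start a few hours later than usual, so let it run overnight if hour five passes quietly. If there is still nothing at 24 hours, streak some stock on YPD and give it two to three days at 30 °C before writing it off.

Next time, you can shrink the spike by holding the ampoules in the equilibration position for about 15 minutes, if you didn't already, and then lowering them slowly.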